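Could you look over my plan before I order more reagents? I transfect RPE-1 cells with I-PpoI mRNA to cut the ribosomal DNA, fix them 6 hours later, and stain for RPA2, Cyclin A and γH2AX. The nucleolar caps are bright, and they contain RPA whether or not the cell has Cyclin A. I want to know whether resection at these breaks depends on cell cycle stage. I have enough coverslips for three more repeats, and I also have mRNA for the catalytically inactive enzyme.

Move your main comparison to 2 hours after adding mRNA. Until then, substantial nucleolar RPA is largely confined to S/G2. G1 cells start acquiring it at about 4 hours, so further 6-hour repeats would keep hiding the difference.

1. Spread your coverslips across 0, 1, 2, 4 and 6 hours, with inactive enzyme alongside to set the RPA threshold.
2. Check that early γH2AX is comparable with and without Cyclin A, since uncut cells would also lack RPA.
3. Score foci inside nucleoli as well as at their edges. A cap alone is not resection.
4. For each group and time, plot RPA-positive damaged cells divided by all damaged cells.
5. Confirm that the signal falls after CtIP depletion and comes with RPA2 Ser4/Ser8 phosphorylation.

If the curves separate and then meet, report that prompt resection depends on stage, and describe late G1 resection separately. Repeated cutting may create persistent breaks that G1 cells eventually resect, but that is unproven, and these curves cannot exclude intrinsically slow G1 resection.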